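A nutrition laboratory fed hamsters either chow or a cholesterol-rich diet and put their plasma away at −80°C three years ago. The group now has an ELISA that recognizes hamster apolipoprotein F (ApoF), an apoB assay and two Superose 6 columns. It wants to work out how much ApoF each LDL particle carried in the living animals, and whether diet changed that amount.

Begin with where the protein sits when blood is drawn. In human plasma, an amount L is on LDL and an amount H is in a 470 kDa HDL-associated complex.

Over months at −80°C, a fraction f of L detaches and subsequently elutes near 96 kDa, while H appears unchanged. The column therefore delivers three peaks:

- The LDL peak contains (1 − f)L.
- The 470 kDa peak contains H.
- The 96 kDa peak contains fL.

After years, f approaches one, so LDL fractions could look nearly empty on both diets. The time course is too poorly known to supply f, but addition cancels it:

**LDL peak + 96 kDa peak = (1 − f)L + fL = L.**

Obtain these terms as follows.

1. Measure plasma lipids, then pass the plasma through a 0.45 µm filter, which can remove up to half the triglyceride.
2. Load 250–500 µL onto the columns in tandem and collect 1 mL fractions. If necessary, pool animals with similar lipids within a diet, counting each pool once.
3. Find LDL by cholesterol and the 96 kDa position with size standards.
4. Assay ApoF in every fraction from before LDL until past albumin, dividing the peaks at the valleys.
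5. Total concentration times volume for each peak. Together, the three should recover about 90% or more of the ApoF loaded.
6. Add the LDL and 96 kDa amounts, leaving out H. Divide by the loaded volume for a plasma concentration.
7. For ApoF per particle, divide the summed moles by moles of apoB across the entire LDL peak, since all of that LDL contributed released protein.

This reasoning rests on limited human evidence. Check that fresh hamster plasma lacks the small peak, and that stored aliquots gain there what LDL loses while the HDL-associated pool holds steady. Compare equally aged samples and report L as a reconstruction.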